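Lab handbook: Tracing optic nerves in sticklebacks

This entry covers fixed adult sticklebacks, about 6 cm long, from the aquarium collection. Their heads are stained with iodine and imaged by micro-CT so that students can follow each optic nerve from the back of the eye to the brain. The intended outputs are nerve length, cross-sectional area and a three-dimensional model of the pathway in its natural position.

1. Before staining, nick each eye where cornea meets sclera, because a small opening limits damage.
2. Free and extract both lenses. Left inside, they become dense with iodine and cause beam-hardening streaks that can obscure neighbouring tissue.
3. Keep the eye cups in their sockets, since tugging disturbs the nerves.
4. Stain with the skull unopened, renewing the bath daily. Iodine penetrates such small heads in days.
5. Examine your first scan for orbital streaking, because evidence for this precaution comes from few species.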